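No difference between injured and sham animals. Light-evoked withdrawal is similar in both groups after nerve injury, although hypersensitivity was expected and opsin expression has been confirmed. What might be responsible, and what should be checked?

The likeliest cause is a stimulus strong enough to saturate the response in both groups. If shams withdraw on nearly every trial, there is no room to see hypersensitivity. Test five or six intensities, extending down to one that rarely evokes a response, with brief pulses of about 10 ms and ten trials each, a minute apart. Compare the intensity giving 50% withdrawal, scoring blind.

In the same animals, check von Frey thresholds against shams and the uninjured paw. If those are also normal, the problem lies with the surgery or timing, and most models should show clear hypersensitivity by 7 to 14 days.

Next, check where the light lands. Denervated skin can respond poorly even when the ganglia express opsin well. After spared nerve injury, aim at the lateral, sural side of the paw, and look for labeled fibers in that skin.

If von Frey shows hypersensitivity but the light curves still overlap, the result may be real. Light bypasses normal sensory transduction, so it can miss sensitization at that step, and your opsin may be in nociceptors while the allodynia is carried largely by touch fibers. In that case, score licking and guarding or test place avoidance, which can change when the reflex does not, and consider a line targeting low-threshold mechanoreceptors. Abrupt pulses also synchronize afferent firing and may mask differences, so you could try ramping the light over about 15 s, comparing each animal's median latency and variability across seven or more trials. Whether ramps reveal injury effects is uncertain, so pilot this first, with opsin-negative controls for heating.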